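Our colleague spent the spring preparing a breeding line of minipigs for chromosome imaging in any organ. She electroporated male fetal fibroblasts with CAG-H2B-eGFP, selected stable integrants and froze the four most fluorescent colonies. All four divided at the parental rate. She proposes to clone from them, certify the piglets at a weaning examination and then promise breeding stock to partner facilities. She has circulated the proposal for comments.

Rebuild the reporter as a heterozygous ACTB knock-in before transferring any embryos. Pigs expressing CAG-H2B-eGFP can develop hind limb lameness, tremor and ataxia at three to five months, severe enough for euthanasia, and their progeny can be affected too. Neither growth rates nor a weaning examination would reveal this. Overexpression is the leading explanation, though unconfirmed, so picking the most fluorescent colonies probably adds risk.

She should direct Cas9 to the ACTB 3′ untranslated region and insert an encephalomyocarditis virus IRES followed by porcine H2B-eGFP, using roughly 1 kb homology arms. The donor should lack a promoter, drug marker, additional polyadenylation signal and intact guide site. Actin's coding region, stop codon and polyadenylation signal must survive.

Around day four, she can sort the roughly 2% of cells that glow, grow single-cell colonies, and verify both junctions and one unedited allele. Uniform nuclei at half her present brightness will be sufficient.

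Evidence of long-term health rests on few animals, so distribution should wait until founders and offspring have normal gait well after five months.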